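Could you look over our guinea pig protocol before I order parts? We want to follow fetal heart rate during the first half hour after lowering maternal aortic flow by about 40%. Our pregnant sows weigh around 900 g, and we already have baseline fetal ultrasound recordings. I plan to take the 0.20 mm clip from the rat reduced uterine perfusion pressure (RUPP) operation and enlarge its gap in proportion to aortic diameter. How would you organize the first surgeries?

I would change your reference size first, because you would be scaling up a near occlusion. In rats, even a 0.23 mm clip takes away roughly 85% of distal aortic flow on placement, and 0.20 mm should be at least as severe. The familiar 40% does not describe immediate aortic flow.

The rat starting gap for an acute 35–40% drop is about 0.43 mm. It comes from older calibration and is not established for guinea pigs, so any scaled version is only a first guess.

1. Order a closely spaced series of spacers around that guess.
2. In pilot sows, fit a transit-time flow probe downstream of the clip site, between the renal arteries and the iliac bifurcation.
3. Hold anesthesia constant while recording ten minutes of baseline and five minutes with the clip on.
4. Work out each sow's percentage drop as 100 × (1 − clipped flow / baseline flow).
5. Open the gap if you overshoot and tighten it if you fall short. Move in small increments, since flow responds nonlinearly.

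Then confirm that the restriction holds throughout your half-hour window.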